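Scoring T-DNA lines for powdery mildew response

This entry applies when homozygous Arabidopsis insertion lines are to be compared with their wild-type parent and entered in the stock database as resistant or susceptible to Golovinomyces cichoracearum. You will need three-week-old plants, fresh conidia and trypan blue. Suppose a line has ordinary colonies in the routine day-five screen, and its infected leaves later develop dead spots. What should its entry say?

1. Leave the entry open. Sparse, day-five screens can make late-lesioning edr2-6 look susceptible, despite roughly fivefold fewer conidiophores per area a week after heavy inoculation.
2. Inoculate line and parent heavily and score late. Start with 100 conidia/mm² and day seven, which suit edr2-6 but may not suit your line.
3. Count stained conidiophores per mm², because colonies overlap. Retain dead and empty fields to avoid bias.
4. Repeat the routine screen with the same batches for comparison. If heavy, late scoring clearly lowers the line-to-parent ratio, enter "resistant."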